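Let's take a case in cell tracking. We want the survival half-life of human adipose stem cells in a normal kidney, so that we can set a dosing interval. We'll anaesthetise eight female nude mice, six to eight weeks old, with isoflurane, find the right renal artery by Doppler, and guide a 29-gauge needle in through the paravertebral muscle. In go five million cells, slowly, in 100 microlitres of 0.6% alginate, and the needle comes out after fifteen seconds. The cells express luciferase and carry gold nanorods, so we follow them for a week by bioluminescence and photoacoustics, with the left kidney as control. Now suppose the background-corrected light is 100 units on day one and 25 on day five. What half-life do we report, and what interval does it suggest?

A fall from 100 to 25 is two halvings in four days, which gives me two days. If that later proved wrong despite a clean left kidney and gold visible on the right, I would look back at the injection, because neither observation shows that the right kidney stayed normal.

A 29-gauge needle is about 0.34 mm wide, close to the width of a mouse renal artery, so spasm, bleeding or thrombosis is plausible. The load worries me more. A mouse kidney has roughly 10,000–20,000 glomeruli, so five million cells means several hundred per glomerulus, each cell wider than a capillary. They arrive in viscous alginate that may gel on meeting calcium. Even if only a tenth lodged, I would expect extensive plugging, making ischaemia and infarction likely.

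That affects the measurement twice. Cells in infarcted tissue die for reasons absent from a normal kidney, and luciferase needs delivered luciferin and oxygen, so light also changes with perfusion. Gold persists after cell death and cannot separate these effects, while the left kidney never experiences the insult.

I would report only an apparent two-day half-life of bioluminescence in a probably embolised kidney, and I would not derive a dosing interval from it. Redosing every two days could compound the injury. I would repeat with roughly 100,000–300,000 cells in saline, using a finer needle or an aortic catheter, with vehicle-injected shams, perfusion imaging and histology. Once perfusion is shown to be preserved, several time points can give a usable survival curve.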